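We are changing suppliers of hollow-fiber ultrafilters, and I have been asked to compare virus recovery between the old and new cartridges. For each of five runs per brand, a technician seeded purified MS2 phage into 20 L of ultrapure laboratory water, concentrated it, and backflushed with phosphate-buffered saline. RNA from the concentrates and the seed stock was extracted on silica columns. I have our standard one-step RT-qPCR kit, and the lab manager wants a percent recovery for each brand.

An RNA virus in an ultrafiltration concentrate makes me ask what else the filter collected. With river or tap water, humic substances can build up, survive cleanup and suppress one-step RT-qPCR even with BSA present. There I would include T4 gene 32 protein at 25 ng/µL and test it on spiked extracts, since the evidence is modest and results differ among labs.

These runs, though, used ultrapure water, purified phage and saline. Nothing supplied any humic material, so there is none to concentrate and no reason to change the mix.

I will use the standard kit, running concentrates and seed stock in triplicate on one plate with a standard curve and no-template controls. Our ordinary RNA spike control will confirm that the extracts amplify within about two cycles of water. After scaling for the volumes extracted and assayed, percent recovery is 100 times the total copies in the concentrate divided by the total copies seeded. I will report the mean and spread for each brand, and read a consistent gap as a difference in cartridge recovery.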